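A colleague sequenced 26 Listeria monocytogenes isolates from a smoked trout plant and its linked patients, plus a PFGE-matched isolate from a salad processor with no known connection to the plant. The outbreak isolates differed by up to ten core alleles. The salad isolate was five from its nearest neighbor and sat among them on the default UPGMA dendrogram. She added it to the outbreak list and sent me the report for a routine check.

Rebuild the tree by neighbor joining and judge the salad isolate by clade before listing it. One lineage can reach unconnected producers, so an outsider may be closer to some outbreak isolates than they are to each other. A cutoff would admit it. So might UPGMA, which assumes equal evolutionary rates and can attach a nearby outsider before a divergent member. Neighbor joining allows rates to differ.

Use summary calls, which combine assembly-based and assembly-free results, ignoring missing loci pairwise. Assembly-based calls are also acceptable, but assembly-free core calls alone can mislead even this tree. Add unrelated PFGE matches and root on an isolate of the same sequence type with another pattern. Include the salad isolate provisionally only if it lies within the clade of plant isolates and linked patients.

Then confirm with whole-genome MLST or SNPs, however persuasive five alleles seems. Check that known outsiders stay outside, list the variants separating them from every member, and weigh the traceback. Evidence for this approach is limited, so those checks matter.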